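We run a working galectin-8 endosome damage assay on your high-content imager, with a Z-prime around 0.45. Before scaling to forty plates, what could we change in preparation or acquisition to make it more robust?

I would start with cell density and dosing consistency, since at 0.45 a modest drop in well-to-well variation should take you past 0.5. Check your existing plates to see which control contributes most of the scatter. Noisy positives suggest dosing, timing or density, while noisy negatives suggest stressed cells or false spots.

Seed with a dispenser, aiming for 60 to 70% confluence at imaging, and rest plates for 30 minutes at room temperature before incubating to reduce edge effects. Use a positive control dose just on the plateau without cell loss, and add treatment and fixative in the same order and at the same pace. Adding concentrated PFA directly to the medium, to 4% final, avoids a wash that can dislodge cells.

On the imager, collect enough fields for roughly 500 cells per well, and keep exposures fixed and unsaturated. If focus varies, project three to five confocal planes. Try 40x only if spots are poorly resolved at 20x. Also reanalyse your current images, comparing spots per cell, the fraction of galectin-8 signal in spots and the percentage of positive cells, as this may be the cheapest gain.

Before committing, run three control plates on separate days, then lock the settings. Use one cell bank and single reagent lots, work in batches of eight to ten plates, and normalize each to its own controls, ideally 16 of each in 384-well format.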